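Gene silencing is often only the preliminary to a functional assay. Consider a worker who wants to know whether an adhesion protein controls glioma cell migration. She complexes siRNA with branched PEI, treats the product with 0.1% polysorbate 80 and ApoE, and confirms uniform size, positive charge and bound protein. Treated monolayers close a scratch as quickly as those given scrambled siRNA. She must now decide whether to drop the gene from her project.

The telling detail is the use of polysorbate on an electrostatic complex. Although it anchors ApoE to solid particles, this surfactant can prevent polyplex uptake almost entirely, even as physical measurements remain normal and protein binding rises. The gene may never have been silenced.

Delivery should be rebuilt without surfactant. PEI is added to siRNA at about N/P 7 in 10 mM HEPES, pH 7.2. After 30 minutes, ApoE is introduced at a provisional 12.5 µg/mL for one hour at room temperature. Cells in 24-well plates receive 50 pmol labelled siRNA per well for 24 serum-free hours, followed by trypan blue quenching and cytometry. Free siRNA and volume-matched uncoated complexes serve as references. Because the supporting evidence is limited, the original preparation should be tested alongside them.

Direct coating helps PEI only modestly, and knockdown may remain negligible. A hydrophobic polymer, which retains ApoE better, is then worth trying. Migration becomes informative only after the target is shown to be depleted.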